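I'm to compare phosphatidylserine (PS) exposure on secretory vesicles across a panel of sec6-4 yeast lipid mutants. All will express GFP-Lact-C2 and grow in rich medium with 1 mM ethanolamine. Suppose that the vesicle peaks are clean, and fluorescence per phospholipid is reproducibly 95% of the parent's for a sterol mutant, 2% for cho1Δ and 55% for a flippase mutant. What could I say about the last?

I'd be translating an entire signal into one substance, which overestimates it if something else supplies much of the signal. Microbiologists risk this when they infer benzene consumption from nitrite, which dilute cultures can produce beforehand, probably by using vitamins. My version would be PS-independent fluorescence, which in synthetic medium can apparently make up most of the reading and disguise a severe defect.

That requires a sizeable background, though. The cho1Δ strain cannot make PS, and in this very medium it would read just 2%. Allowing for it would move 55% to about 54%, which changes nothing I'd say.

The ordinary ratio would stand. I'd report that the flippase mutant's vesicles expose a little over half the normal PS by this assay, with the spread across preparations.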